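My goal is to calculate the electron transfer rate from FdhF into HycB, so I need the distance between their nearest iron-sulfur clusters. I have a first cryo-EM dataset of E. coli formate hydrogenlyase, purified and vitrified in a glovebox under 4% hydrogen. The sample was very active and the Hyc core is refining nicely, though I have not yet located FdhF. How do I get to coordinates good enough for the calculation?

Most people would try focused classification or collect more images, but neither can recover an absent subunit. Purification under hydrogen leaves only traces of FdhF, even in highly active samples.

Prepare fresh complex in air, from lysis to vitrification, accepting damage to the [NiFe] site in exchange for partial FdhF occupancy. The evidence for this is narrow, so verify the co-eluting 80 kDa band by mass spectrometry before imaging. Then classify for FdhF-bearing particles and measure the edge-to-edge cluster distance, reporting it as that of the air-exposed enzyme.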